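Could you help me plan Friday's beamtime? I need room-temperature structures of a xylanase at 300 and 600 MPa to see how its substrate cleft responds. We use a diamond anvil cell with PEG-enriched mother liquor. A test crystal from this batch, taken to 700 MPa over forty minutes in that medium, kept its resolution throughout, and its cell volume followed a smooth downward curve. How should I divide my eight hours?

The usual approach is to compress steadily and settle at each target, and its weakness is that some crystals lose order when hurried through a conformational transition. Those crystals may benefit from an overnight stop well below the pressure at which they fail. Your test crystal, however, passed both targets with undiminished resolution and no break in its volume curve. That weakness does not affect your experiment, so use the ordinary ramp.

Begin with an ambient dataset in the PEG-enriched liquor, because PEG can itself bind in a cleft or order nearby loops. Then go to 300 MPa at the rate you already used. Take short exposures until the pressure and unit cell are constant, and collect. Repeat at 600 MPa, noting the pressure before and after each dataset.

Spend any remaining time on completeness and a spare loading. The anvil cell restricts the accessible angles, and radiation damage accumulates quickly at room temperature, so a second crystal in another orientation is useful. Refine all three structures with the same protocol before comparing cleft widths.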